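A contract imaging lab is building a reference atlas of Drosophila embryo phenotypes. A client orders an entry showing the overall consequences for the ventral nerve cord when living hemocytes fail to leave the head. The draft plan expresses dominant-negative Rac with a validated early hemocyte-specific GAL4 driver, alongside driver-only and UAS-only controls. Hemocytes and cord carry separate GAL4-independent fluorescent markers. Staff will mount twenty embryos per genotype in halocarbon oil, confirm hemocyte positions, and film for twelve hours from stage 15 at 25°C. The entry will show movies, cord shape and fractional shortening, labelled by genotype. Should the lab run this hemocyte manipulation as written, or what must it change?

Your plan leans hardest on dominant-negative Rac being a fair way to keep living hemocytes in the head. Rac drives the protrusions they need for migration, so early inhibition should block dispersal without removing the cells. Late or weak expression could let some escape, but your driver is validated as early, and staff will confirm positions with an independent marker that remains visible during filming.

The strongest objection is that Rac also contributes to engulfment and other actin-dependent work. A cord defect might therefore reflect impaired hemocyte function as well as location, and stranded cells might still release matrix proteins that reach the cord from a distance. This would matter if you were attributing the phenotype specifically to local matrix deposition or corpse clearance. Your client wants the overall consequences, however, and cells confined to the head cannot perform local tasks along the cord whatever their competence. Labelling by genotype also tells viewers exactly how the condition was produced.

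Direct Rac inhibition in neurons or glia would spoil the entry, but the driver's specificity addresses that, while the UAS-only embryos cover leaky expression and insertion effects. The driver-only embryos cover GAL4 itself, and neither marker depends on it.

As for the imaging, halocarbon oil permits gas exchange, and both controls share the mounting and light exposure. Starting at stage 15 captures most cord condensation. Muscle movement and hatching will limit the last frames, but substantial shortening occurs before then, and both events are obvious in a movie. Twenty embryos per genotype is reasonable for showing gross shape and fractional shortening.

Run the hemocyte manipulation as written. I am confident that it suits the descriptive, genotype-labelled entry your client ordered, and that the planned controls and position checks are sufficient.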